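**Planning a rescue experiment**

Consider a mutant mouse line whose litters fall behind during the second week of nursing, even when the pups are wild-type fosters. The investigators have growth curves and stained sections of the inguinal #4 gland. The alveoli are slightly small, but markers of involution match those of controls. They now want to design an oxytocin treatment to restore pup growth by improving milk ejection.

Oxytocin can release only the milk that surviving alveoli have made. The design thus assumes intact secretory tissue, which these sections support for just one of five pairs. Mouse glands develop under different regional signals, and a dam with normal #4 markers may have involuting thoracic #3 glands. A failed rescue would then say little about ejection.

Before treating, examine a cohort with #3 and #4 as equal, primary samples. Photograph every pair, and note pup losses and suckled teats. Weigh the glands individually, keeping shrunken ones, then fix one side and freeze the other. Score alveoli, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, and compare mutant with control dams position by position.

Involution is present where alveoli and pSTAT5 decline while pSTAT3 and cell death rise. Such a finding calls for checking teat abandonment, since milk stasis can itself cause regression. Normal findings at both sites strengthen the case for the oxytocin experiment. Regional involution is sparsely documented, so each line needs its own examination.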